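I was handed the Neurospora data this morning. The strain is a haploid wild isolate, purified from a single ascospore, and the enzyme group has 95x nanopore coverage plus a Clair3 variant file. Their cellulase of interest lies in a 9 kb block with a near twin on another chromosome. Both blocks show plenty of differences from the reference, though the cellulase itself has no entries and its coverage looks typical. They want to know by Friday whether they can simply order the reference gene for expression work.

My first impulse was to say yes, but an empty variant list can't carry that much weight. These blocks are long, alike and heavily varied, so some reads may fit the twin better than their own locus. A real SNP would then look like a mixture, which haploid calling can silently skip. Traffic in both directions would keep coverage typical.

What I really need is the cellulase sequence from reads whose origin I know. I'll locate the block ends with a self-alignment, select reads running well out into unique DNA, and count how many also cover the gene. Their consensus is what I'll compare with the reference.

I'll also tally alleles in both blocks before and after that selection, using single-copy regions as my baseline. Splits that clear up would point to mismapping. Splits that stay would make me wonder about another copy or contamination.

A Medaka run with the matching model is worthwhile, though support for it is slight and comes from bacteria. I'll test its calls against my selected reads. If those are too few and assembly can't bridge the block, Friday's answer is "unresolved."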